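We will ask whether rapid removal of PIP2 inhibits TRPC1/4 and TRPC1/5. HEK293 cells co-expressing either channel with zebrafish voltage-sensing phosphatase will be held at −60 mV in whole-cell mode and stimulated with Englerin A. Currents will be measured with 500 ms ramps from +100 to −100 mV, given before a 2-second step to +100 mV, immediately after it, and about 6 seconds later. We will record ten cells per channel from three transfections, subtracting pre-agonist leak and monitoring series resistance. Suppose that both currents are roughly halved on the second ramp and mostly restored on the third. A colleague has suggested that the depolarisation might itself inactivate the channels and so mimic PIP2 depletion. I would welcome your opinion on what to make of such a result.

Such a result would most reasonably mean that removing PIP2 reversibly inhibits both channels. Inactivation by the voltage step is an unlikely explanation.

For your colleague to be right, two seconds at +100 mV would have to put about half the channels into an inactivated state that takes seconds to clear. TRPC1/4 and TRPC1/5 are not known for that behaviour. They are outwardly rectifying channels whose opening is favoured by depolarisation, so any lingering voltage effect should tend to increase the current on the second ramp. Desensitisation to Englerin A or rundown would produce a continuing decline, which does not fit recovery on the third ramp.

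The phosphatase accounts well for both the fall and the recovery. The zebrafish enzyme is strongly active at +100 mV and can remove much of the membrane's PIP2 within a second or so. It switches off at −60 mV, and lipid kinases then restore PIP2 over roughly five to ten seconds, in keeping with your timing. A few cells expressing the inactive C302S phosphatase would document the attribution for publication, and I would expect their currents to change little.

Report the second and third ramps as fractions of the first, at the same voltage in each cell. The conclusion is that both heteromers need PIP2 for full Englerin A-evoked activity, and that they are inhibited to a similar extent by this depletion protocol.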